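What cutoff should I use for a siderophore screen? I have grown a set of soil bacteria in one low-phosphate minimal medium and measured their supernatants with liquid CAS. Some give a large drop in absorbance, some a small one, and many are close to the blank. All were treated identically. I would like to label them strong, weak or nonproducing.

Siderophore output depends on what a bacterium is fed, and the best carbon source differs between strains. Some good producers are nearly silent on succinate, others on glucose. No cutoff can separate those from true nonproducers in a single medium, however uniform your handling.

Repeat the screen with both substrates in separate cultures, without added iron, and add a third such as benzoate if you can. Take samples at 3, 5 and 9 days.

Also check a few strains at full phosphate, roughly 70 mM, because the low-phosphate recipe can sacrifice half the yield or more. If full strength wins, control its interference at the assay stage by diluting both supernatant and sterile medium fivefold with water, or more for linearity. Low phosphate remains useful when that makes weak producers unreadable.

Calculate (blank − sample)/blank at 630 nm, convert to desferrioxamine B equivalents with standards in the same diluted medium, and multiply back. Base your labels on each strain's maximum, ignoring small differences. Before writing "nonproducing," look at CAS agar. A halo there, or poor growth in liquid, means the strain deserves another medium.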